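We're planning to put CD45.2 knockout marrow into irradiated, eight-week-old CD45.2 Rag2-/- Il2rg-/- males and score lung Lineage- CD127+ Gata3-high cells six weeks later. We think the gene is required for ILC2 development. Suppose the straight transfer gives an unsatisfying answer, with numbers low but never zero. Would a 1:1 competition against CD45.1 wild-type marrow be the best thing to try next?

In both designs, two possible sources of cells share one identity, and one source is presumed to contribute nothing. Whatever it does contribute gets booked to the other, and labelling a third source can't separate them. Your competitor would be recognisable, but host cells would still be counted as knockout. A complete block could look leaky twice over.

Despite their reputation, Rag2-/- Il2rg-/- mice can have a small Lineage- CD127+ lung population, partly Gata3-high, so cells in your gate needn't be donor cells. It doesn't turn up in every lab, and you should find out whether yours has it.

Try a stricter stain first. Those host cells express neither ST2 nor CD25, so demand both after gating Gata3-high RORγt- cells. Run irradiated, untransplanted hosts, which should leave that gate essentially empty, and wild-type recipients, which should fill it. Check for donor B or T cells so that an empty gate can't be blamed on a failed graft. ST2+ CD25+ counts clearly above background would show that knockout marrow makes ILC2s. If you find only Gata3-high cells without those markers, call the result inconclusive until you have genotyped sorted cells.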